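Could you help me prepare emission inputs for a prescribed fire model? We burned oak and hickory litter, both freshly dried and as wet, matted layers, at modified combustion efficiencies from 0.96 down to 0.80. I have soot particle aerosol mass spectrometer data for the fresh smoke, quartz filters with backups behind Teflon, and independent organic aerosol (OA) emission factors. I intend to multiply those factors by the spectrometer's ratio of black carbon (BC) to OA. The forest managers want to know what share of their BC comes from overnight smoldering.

Your carbon signals arise when an infrared laser heats absorbing particles until they vaporize into clusters. In smoldering smoke, it probably chars organics as well, adding C₅⁺ above all, plus larger ions. Counting these could raise your overnight emission factor about tenfold, so settle the ratio first.

For every burn, keep only C₁⁺–C₄⁺, constraining C₁⁺ from C₃⁺ with your calibrant's ratio. Divide their nitrate-equivalent sum by both the collection efficiency and a relative ionization efficiency based on that ion set. Then divide by simultaneous laser-on OA. Leave out C₅⁺ even if your software includes it by default.

Next, have your filters analyzed thermal-optically for elemental carbon (EC) and organic carbon (OC), subtract the backup OC, and confirm that BC/OA tracks EC/(1.8 × OC). Experience with this cutoff is limited, and it does not extend to validating absolute mass.

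Only then multiply each ratio by its OA emission factor and by the fuel consumed in that phase. The smoldering product divided by the total for all phases is the share your managers want.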